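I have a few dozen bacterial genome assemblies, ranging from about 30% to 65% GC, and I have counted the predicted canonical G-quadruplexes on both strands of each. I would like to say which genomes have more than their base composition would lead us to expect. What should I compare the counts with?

Chance motifs arise disproportionately where guanines are concentrated, and AT-rich genomes often have such patches spanning a kilobase or more. Genome-wide shuffling erases them and exaggerates enrichment.

Instead, shuffle inside each non-overlapping 1-kb window, keeping dinucleotide counts and window order. Generate 1,000 such genomes per assembly and scan them as before. Your p-value is (1 + shuffles matching or exceeding your count)/1,001. Expect most genome-wide positives to drop out, and claim enrichment only for survivors. The ideal width is unknown, so check 200 bp too.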